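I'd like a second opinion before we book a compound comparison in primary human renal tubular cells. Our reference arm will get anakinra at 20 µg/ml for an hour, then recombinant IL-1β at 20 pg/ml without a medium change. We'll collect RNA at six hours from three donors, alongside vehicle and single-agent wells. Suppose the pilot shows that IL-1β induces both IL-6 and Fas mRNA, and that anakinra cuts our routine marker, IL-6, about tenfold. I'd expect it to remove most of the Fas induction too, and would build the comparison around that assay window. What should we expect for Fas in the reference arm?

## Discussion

When can one transcript predict another's response to an inhibitor? It works best when the block lies upstream of both. Is that so here? Anakinra competes with IL-1β at IL-1R1, before the signalling branches. The only added stimulus is recombinant IL-1β. So any Fas induction it causes, directly or through secondary cytokines, should depend on that receptor.

Is there enough antagonist? IL-1 needs few occupied receptors, so a large excess is required. The two proteins are similar in size, which makes this about a millionfold molar excess. Anakinra arrives an hour early and stays in the medium. I see little room for escape within six hours. Could endotoxin in the cytokine bypass the block? At 20 pg/ml of protein, carryover should be negligible.

Could Fas saturate at a weak signal that barely drives IL-6? That would matter with a marginal block, but I think it unlikely at this excess. Nor does a tenfold fall in IL-6 mean that a tenth of the signalling remains. IL-6 may simply be back near baseline. Could stable Fas mRNA hide the effect? The antagonist comes first, so there is no induced pool to clear.

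Should total Fas also fall tenfold? Not necessarily, because tubular cells express it at rest. If IL-1β raises it threefold, complete blockade gives only a threefold drop. The usable window is the induction above vehicle, which the pilot will show. I would express inhibition as the share of that increment removed within each donor. The planned anakinra-only wells will reveal any shift in baseline.

I expect anakinra to remove most, and perhaps nearly all, of the Fas induction, leaving it close to the vehicle or anakinra-only level. I am quite confident of that. Book the comparison as planned.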